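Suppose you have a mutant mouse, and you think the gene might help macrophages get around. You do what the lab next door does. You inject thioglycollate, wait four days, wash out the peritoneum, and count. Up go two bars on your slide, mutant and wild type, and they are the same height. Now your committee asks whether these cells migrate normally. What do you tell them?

Tell them you don't know yet. Think of a shop where half as many customers come in, but each stays twice as long. It looks just as busy. Slow macrophages may do the same thing. That explanation isn't proven, and we don't know how common it is, so you test your own mice by ringing the closing bell and seeing who leaves.

Your bell is LPS. Try the batch first, because unless wild-type counts clearly drop, you can't interpret anything. That pilot also gives you s, the standard deviation of natural-log counts. To detect a Q-fold difference in retention with 80% power, you want roughly 32s²/(ln Q)² animals per arm.

Inject 1 mL of 4% thioglycollate intraperitoneally. Four days on, randomly give mice of each genotype either PBS or 1.25 µg of LPS in 250 µL by the same route. Wait just four hours, lavage, and get absolute counts of live F4/80-positive macrophages, leaving out eosinophils.

Divide the LPS geometric mean by the PBS one. That's retention. Mutant retention over wild-type retention is Q, and above 1 suggests trouble leaving. Get its interval from the genotype-by-treatment interaction on log counts. A star over only one genotype won't do.

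Then, whatever you saw, run a transwell. Take cells that never met LPS, from about six mice per genotype. Put 100,000 over 5 µm pores in serum-free medium with 0.5% BSA, with or without 10 ng/mL MCP-1 underneath, and count the underside after 18 hours. Compare each condition separately, or you may normalize the defect away.

If Q's interval excludes 1 and the transwell agrees, migration is altered. If both assays' intervals fit your preset equivalence margins, it's normal under these conditions. Otherwise, say it's inconclusive or assay-specific. And if they conflict, check viability and cytokines, because cells can also stick, die, or sense LPS differently.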